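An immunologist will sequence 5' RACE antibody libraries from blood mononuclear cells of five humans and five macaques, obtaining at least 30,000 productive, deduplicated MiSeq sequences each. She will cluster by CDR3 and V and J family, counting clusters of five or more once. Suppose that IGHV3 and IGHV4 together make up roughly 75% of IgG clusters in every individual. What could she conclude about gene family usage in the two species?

The first thing I'd consider is whether the counting method could create the resemblance. Expanded clones and sequencing errors inflate numbers of unique sequences, but clustering and counting each cluster once largely removes that weighting. Errors also rarely move a sequence into another V family. Counting unique sequences might shift the percentages, but overturning a 75% majority would take a large family-specific distortion repeated in all ten individuals, which is unlikely. The five-sequence threshold does favour expanded or highly transcribed lineages, so her result describes that part of the repertoire.

I'd also consider unequal recovery or assignment between species. Macaque germline references are less complete, but that mainly affects gene and allele calls, while families remain readily distinguishable. Using 5' RACE avoids V-primer bias. Long amplicons can merge less efficiently on MiSeq, which could shift individual family shares, but is unlikely to manufacture dominance by two families that are already large in both germlines.

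She can reasonably conclude that IGHV3 and IGHV4 together dominate the sampled blood IgG lineages in both humans and macaques, at about three quarters, and that this is consistent across the individuals studied. The combined figure doesn't show that each family is used equally in the two species, since one could favour IGHV3 and the other IGHV4. She should report the two separately for each individual before claiming any closer similarity.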